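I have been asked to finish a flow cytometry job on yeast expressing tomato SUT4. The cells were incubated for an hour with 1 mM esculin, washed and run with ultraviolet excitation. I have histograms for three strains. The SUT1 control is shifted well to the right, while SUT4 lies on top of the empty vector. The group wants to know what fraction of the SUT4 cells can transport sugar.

I could draw a gate and report almost none, but a cytometer only sees what the cells took up. SUT4 proteins tend to have low affinity, so at 1 mM even working cells can sit entirely within the negative peak. High-affinity SUT1 loads easily and cannot vouch for them.

I need fresh samples. I will load them with 8 mM esculin in 25 mM phosphate at pH 5, shake for an hour at 30 °C and wash twice. My gate must come from empty-vector cells loaded identically, since their fluorescence may rise too. Parallel tubes will get 20 mM sucrose, glucose or sorbitol during loading. Specific uptake should shift partway back with sucrose and much less with the other two.

These conditions rest on limited work with potato SUT4, and results differ between labs, so I will check the separation at 1, 2, 4 and 8 mM myself. If the peaks never part, I will request a radiolabelled sucrose assay before calling the protein inactive.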